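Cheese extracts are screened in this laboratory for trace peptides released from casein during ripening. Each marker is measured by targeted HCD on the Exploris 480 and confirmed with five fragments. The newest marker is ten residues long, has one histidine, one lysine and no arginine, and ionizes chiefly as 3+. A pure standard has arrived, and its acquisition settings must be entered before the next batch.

1. Compare charge with the Arg, Lys and His total. This marker has one proton extra, which favors easy cleavage.
2. Pencil in NCE 15, half the default. The twenties may suit its 2+ form but can shatter long fragments from the 3+.
3. Add nothing for needing five fragments, because gentle collisions can already supply them abundantly.
4. Test the guess by infusion at every even NCE from 4 to 42.
5. Rank fragments of three or more residues, excluding precursor-derived ions. Adopt the energy where the fifth is most intense, since it limits confirmation.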